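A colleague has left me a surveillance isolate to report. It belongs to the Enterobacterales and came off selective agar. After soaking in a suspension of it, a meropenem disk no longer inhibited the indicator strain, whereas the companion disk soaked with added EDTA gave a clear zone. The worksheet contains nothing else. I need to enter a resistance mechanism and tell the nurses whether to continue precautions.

I must verify the enzyme class before naming it or relaxing precautions. At this heavy inoculum, even a chromosomal serine enzyme can use up meropenem, and EDTA may merely be suppressing the bacteria.

I'll order carbapenem and ceftazidime-avibactam MICs plus carbapenemase PCR. Unless they confirm a metallo-β-lactamase, I'll rerun the incubation with imipenem and imipenem-relebactam disks, using controls of both classes. Protection by relebactam would suggest a serine enzyme, and anything unclear gets sequenced. Susceptible results and negative PCR won't let me stop early, since some real metalloenzyme producers give both.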